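Dissolved at pH 5, a polymer of dimethylaminoethyl acrylate sheds side chains within days. The rule for simple base-catalysed hydrolysis, tenfold slower for each pH unit down, promises far longer storage. It fails, probably because the solution's pH misrepresents conditions among the polymer's crowded amino groups.

Now take an antibody test for egg in biscuits. It can recover most of a large amount but well under half of a trace, for unknown reasons. Correct a trace reading with a concentrated reference, and you may pass a contaminated batch. Both calculations treat one class's behaviour as everybody's. Keep that in mind for this plan.

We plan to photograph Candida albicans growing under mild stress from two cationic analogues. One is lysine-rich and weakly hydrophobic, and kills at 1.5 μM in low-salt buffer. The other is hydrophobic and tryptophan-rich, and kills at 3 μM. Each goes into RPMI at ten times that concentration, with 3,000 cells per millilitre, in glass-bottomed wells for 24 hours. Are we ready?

Notice that one multiplier is serving two different materials. Such a rule makes each look like whatever it was devised for. Our tenfold allowance is the pH rule, or the concentrated reference, and it assumes a substantial loss of activity in salt. If the tryptophan-rich peptide loses little, 30 μM will stop growth, and we shall photograph arrested or dead cells.

Related peptides can need very different corrections. On limited evidence, a hydrophobic, tryptophan-rich analogue can inhibit dilute RPMI cultures at its buffer killing concentration, while a stronger killer in buffer needs thirty times its own. Salt tolerance is probably part of the reason. So first titrate each in twofold steps from 0.4 to 100 μM, at our density and duration. Start at a quarter to a half of the concentration that lowers metabolism by 90%, even if that falls below 3 μM.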